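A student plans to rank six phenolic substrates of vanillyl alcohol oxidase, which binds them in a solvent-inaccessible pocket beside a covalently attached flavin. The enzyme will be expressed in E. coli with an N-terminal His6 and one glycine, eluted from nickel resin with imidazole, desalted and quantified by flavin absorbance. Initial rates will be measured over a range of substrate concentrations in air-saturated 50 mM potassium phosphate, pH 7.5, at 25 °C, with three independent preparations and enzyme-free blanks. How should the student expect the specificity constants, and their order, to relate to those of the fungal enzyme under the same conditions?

Starting in the cell, the enzyme attaches its own FAD, so E. coli needs no fungal machinery to make it active. Misfolded protein mostly stays in the pellet, and any flavin-free protein that reaches the eluate goes uncounted because you quantify by flavin absorbance. Desalting removes imidazole and free flavin, and dilution into the assay makes any remainder negligible. A residual error in active enzyme concentration would scale all six constants together without changing their order.

The tag does travel all the way to the cuvette, so could it alter catalysis? To reorder the substrates, it would have to reshape the pocket or its access route in a way that favours some phenols over others. Seven residues at the end of a roughly 560-residue chain are unlikely to do that to a buried site. In the assay, the blanks account for nonenzymatic oxidation, and initial rates limit product inhibition and oxygen depletion. Any effect of subsaturating oxygen applies equally to the fungal enzyme.

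The student should expect specificity constants close to the fungal enzyme's, within ordinary variation between preparations and fits, and the same order. Only substrates whose constants are nearly tied might swap places. There is no particular reason to remove the tag.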